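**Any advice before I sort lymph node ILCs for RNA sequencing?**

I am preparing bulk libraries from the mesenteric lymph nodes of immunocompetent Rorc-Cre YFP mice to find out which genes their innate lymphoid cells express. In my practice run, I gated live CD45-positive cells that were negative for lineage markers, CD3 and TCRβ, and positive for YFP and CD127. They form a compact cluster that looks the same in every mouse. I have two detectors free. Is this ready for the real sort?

**Best answer**

Use one of those detectors for CD5 first. Otherwise, much of your RNA may come from T cells.

Rorc fate mapping labels αβ T cells too, and they are so abundant that a little leakage can swamp your ILCs. When they downregulate their receptor, CD3 falls with it, so both exclusions fail together. CD127 is found on both cell types, and contaminating cells can form a perfectly compact, reproducible cluster. Expect that something like 40–80% of a gate like yours could be T cells. CD5 reveals them because it remains high when surface receptor is low.

Here is what I would do.

1. Keep CD3 and TCRβ, and add CD5 separately from the dump, where dim cells are hard to resolve.
2. Select live, single, CD45-positive cells that are negative for lineage, CD3 and TCRβ and positive for YFP.
3. Plot CD5 for those events. Place the cutoff using a fluorescence-minus-one tube and the T cells in the same sample.
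4. Sort the CD5-negative cells for your libraries.
5. Record the CD5-positive fraction, f, for each mouse. Any frequency you quote should be the apparent frequency multiplied by (1 − f).
6. Include the CD5 plot with your sequencing results.

The size estimate comes from a few mice and other tissues, so check your nodes before paying for sequencing. Collect both CD5 fractions and run quantitative PCR for Trac and Trdc alongside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac in the discarded fraction supports T cell identity, though it does not prove receptor rearrangement. Your retained cells should resemble ILCs from RAG-deficient reporter mice.

Finally, YFP also marks cells that have stopped expressing RORγt. Stain a parallel aliquot for RORγt if you want to know how many are current ILC3s.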